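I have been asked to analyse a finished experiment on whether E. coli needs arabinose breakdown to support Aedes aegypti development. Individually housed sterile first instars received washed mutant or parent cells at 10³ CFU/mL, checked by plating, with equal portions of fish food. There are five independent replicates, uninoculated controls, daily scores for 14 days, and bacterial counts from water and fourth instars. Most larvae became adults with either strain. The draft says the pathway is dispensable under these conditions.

The starting density, a thousand washed cells per millilitre, is what matters most for this claim. Had it been around 10⁸ CFU/mL, I would distrust the matching yields. That much biomass can hide a pathway's contribution, probably by bringing in nutrients from the broth culture, and I would ask for a low-dose repeat. Here the bacteria already had to build their population from the larval diet. The concern does not apply, so I can analyse the experiment as it stands.

First, I will check that the uninoculated larvae failed to develop and that the parent supported development reliably in every replicate. I will also confirm that the plated doses were similar for the two strains.

Second, I will tabulate adults, stalled larvae and deaths at day 14, keeping every inoculated larva in the denominator. The daily scores will show whether similar totals conceal a delay.

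Third, I will compare the bacterial counts in the water over time and in fourth instars. These tell me whether the mutant proliferated and colonised like its parent.

Fourth, I will agree with the project lead on what loss of adult yield would be biologically meaningful, before fitting anything. Then I will fit the binomial mixed model `adult ~ strain + (1 | replicate)`. With one dose and one mutant, I need neither a dose term nor a correction across mutants.

Fifth, I will express the result as a difference in the proportion reaching adulthood, with a confidence interval. A large P value alone will not support the draft. If the interval excludes the agreed loss, the claim stands. If it includes that loss, the result is inconclusive, and more replicates at the same dose are the sensible remedy.

Provided the checks pass, I will write that arabinose breakdown was dispensable for adult yield at 10³ CFU/mL on this fish food diet.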